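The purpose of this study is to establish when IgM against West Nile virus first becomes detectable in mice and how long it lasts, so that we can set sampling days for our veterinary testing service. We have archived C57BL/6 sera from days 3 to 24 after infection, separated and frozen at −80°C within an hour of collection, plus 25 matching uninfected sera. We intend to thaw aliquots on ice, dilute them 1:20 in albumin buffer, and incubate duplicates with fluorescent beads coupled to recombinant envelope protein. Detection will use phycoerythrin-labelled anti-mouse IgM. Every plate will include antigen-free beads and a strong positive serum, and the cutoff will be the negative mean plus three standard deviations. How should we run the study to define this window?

The window has two edges, and both depend on weak signals crossing a cutoff, so anything that hides bound IgM will narrow it. Could storage do that? Prompt freezing at −80°C and a single thaw preserve IgM well, so I doubt it. Could albumin or the bead surface attract antibody? Possibly, but antigen-free beads and 25 uninfected sera should expose that background.

What else does such careful handling preserve? Complement, which is heat-labile and will reach the wells largely intact. IgM bound to an antigen-coated bead is an excellent platform for C1q, and activation deposits C4 and C3 fragments covalently on and around the antibody. Those proteins can obstruct the bulky phycoerythrin conjugate, though results on this effect differ from lab to lab. Would 1:20 dilute the problem away? That is still 5% serum, and albumin does not stop the cascade. Mouse complement is comparatively weak at lysis, but masking needs only the early steps. Would the controls warn me? Negative sera and blank beads have little bound antibody to mask, while a strong positive could lose much of its signal and still pass. Weak early and late samples could therefore turn negative unnoticed.

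Can the serum interfere in another way? From about the second week, rising IgG competes for the same envelope protein. Beads carry limited antigen, so IgM could appear to fade while still circulating. Heating would leave that competition intact, which makes it a separate risk to the closing edge.

I think untreated serum carries a substantial risk of giving a falsely short window, though I cannot predict by how many days. I would heat-inactivate all sera, including controls, at 56°C for 30 minutes and derive the cutoff from the heated negatives, running untreated aliquots from early, peak and late days alongside to confirm that heating helps. I would also retest the later sera after IgG depletion before calling them negative. The service should then use the same preparation, and if day 24 remains positive, the finding is that IgM lasts at least that long.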